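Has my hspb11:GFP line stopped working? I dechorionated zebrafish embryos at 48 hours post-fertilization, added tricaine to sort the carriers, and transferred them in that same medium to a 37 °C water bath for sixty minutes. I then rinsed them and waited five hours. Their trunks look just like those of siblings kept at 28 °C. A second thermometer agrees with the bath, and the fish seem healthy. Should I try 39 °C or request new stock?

Try moving your rinse to before the water bath. Your embryos were still anesthetized when you warmed them, which is enough to produce a false negative. As far as anyone can tell, the trigger at 37 °C is the burst of muscle activity that warming causes. Rinsing afterward comes too late, because that burst never happened.

Sort the next clutch well ahead of time, wash thoroughly, and wait until the embryos swim normally when touched. Set up warm and control dishes without anesthetic, plus warm and control dishes containing roughly 640 μM tricaine for the hour. Use 20–30 carriers per dish, and confirm that the awake ones become more active in the bath. Anesthetize those only when you photograph them, 4–5 hours afterward.

For each pair, calculate fold induction as average warm trunk signal over average control trunk signal. A value above one in awake fish, alongside a value near one in anesthetized fish, means that your stock is fine.

I would stay at 37 °C for now. Whether stronger heat bypasses the need for movement has not been established.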